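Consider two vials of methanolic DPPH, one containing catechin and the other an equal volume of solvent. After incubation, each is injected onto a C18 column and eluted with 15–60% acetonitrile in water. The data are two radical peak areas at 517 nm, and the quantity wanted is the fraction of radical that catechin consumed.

The usual approach takes about 0.1 mM DPPH and computes (control − sample)/control, wrongly assuming that all injected radical reaches the detector. Water-rich gradients reduce some to DPPH-H on the way.

Let C be the starting concentration, x the amount catechin consumes, L the loss during separation and k the detector response. If L is fixed, the control area is k(C − L) and the sample area is k(C − x − L). Apparent inhibition is therefore x/(C − L), which exceeds the true x/C by the factor C/(C − L).

Since L can be a few tenths of a millimolar, and occasionally 1 mM, a dilute control may vanish entirely. C must greatly exceed L.

Fixed loss is only an approximation, so find that region experimentally. Inject DPPH alone from 0.5 to 3 mM under identical conditions. Plot radical area (517 nm) over DPPH-H area (330 nm) against C, and choose a point on the plateau, with the detector unsaturated. A provisional choice is 2.5 mM, where an L of 0.25 mM would still inflate inhibition about 1.1-fold. Absolute values therefore require converting areas to concentrations by calibration.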